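When an uncertain part of a model is treated as known, its error moves into the parts being estimated.

NMR fits of peptide binding often assign one relaxation rate, the speed of signal decay, to both free and bound protein. If the bound rate is really higher, the fit lowers the bound population, and affinity is underestimated.

Force microscopy fits often assume that an artery's sugar coat is continuous. Bare sites then receive a short coat length, which pulls down the pooled value and makes a patchy coat seem thin.

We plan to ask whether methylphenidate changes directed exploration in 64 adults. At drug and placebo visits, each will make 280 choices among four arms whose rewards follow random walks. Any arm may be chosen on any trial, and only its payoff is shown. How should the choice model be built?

The conventional model would treat the span of repetition as known, so match the parts before adopting it.

| Case | Imposed | Overlooked | Distorted |
|---|---|---|---|
| NMR | Equal rates | Faster bound decay | Bound population |
| Artery | Continuous coat | Bare sites | Coat length |
| Bandit | One-trial repetition | Older habits | Exploration |

Older habits favour recently sampled arms, whose uncertainty is low, so exploration is underestimated. A drug that weakens them reduces this error and can mask its own suppression of exploration. Whether methylphenidate does so must be measured.

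Unlike artery sites, trials can't simply be sorted, because habit and exploration act on the same choice. Model them together:

- Replace the previous-choice bonus with a trace, zeroed each session: H ← H + α(chosen − H), where chosen is 1 or 0.
- Make choice probability proportional to exp[β(μ + φU + ρH)], with Kalman-filter reward μ and uncertainty U.
- Estimate drug shifts on trace weight ρ, update rate α, exploration φ and inverse temperature β.
- For U, cross-validate Kalman uncertainty against the count of distinct alternatives sampled since the arm was last chosen, which can fit as well or better.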